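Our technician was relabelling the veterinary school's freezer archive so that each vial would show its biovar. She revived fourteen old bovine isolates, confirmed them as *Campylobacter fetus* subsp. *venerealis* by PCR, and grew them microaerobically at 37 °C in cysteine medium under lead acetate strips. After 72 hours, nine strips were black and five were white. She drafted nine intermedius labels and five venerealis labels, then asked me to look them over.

Hold those five venerealis labels, keep the cultures incubating, and read their strips again on day five. Roughly a fifth of intermedius isolates release H₂S too slowly to mark the paper by 72 hours, even when they grow well, so the archive could inherit the wrong names. The extra two days reveal most of them. Label anything that blackens as intermedius, like the first nine. For cultures whose strips stay white, run the L-cysteine transporter PCR before printing. A 714 bp product means intermedius, and a 310 bp product means venerealis.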